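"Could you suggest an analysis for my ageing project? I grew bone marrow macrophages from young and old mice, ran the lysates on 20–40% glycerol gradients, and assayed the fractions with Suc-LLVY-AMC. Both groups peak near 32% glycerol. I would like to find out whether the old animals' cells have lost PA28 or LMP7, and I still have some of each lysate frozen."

Thaw those lysates and immunoblot each for PA28β and LMP7, comparing ages at equal loading. Let the bands decide, because the gradient peak can survive PA28 loss almost intact. Cleavage is no safer for LMP7, which standard β5 replaces. Published accounts have activity going down, staying level or going up, and the disagreement is unexplained.

These patterns may not hold in every lab, so include replicate gradients from wild-type macrophages and both knockouts. They will show whether your peak responds, and in which direction, before you interpret any age difference.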